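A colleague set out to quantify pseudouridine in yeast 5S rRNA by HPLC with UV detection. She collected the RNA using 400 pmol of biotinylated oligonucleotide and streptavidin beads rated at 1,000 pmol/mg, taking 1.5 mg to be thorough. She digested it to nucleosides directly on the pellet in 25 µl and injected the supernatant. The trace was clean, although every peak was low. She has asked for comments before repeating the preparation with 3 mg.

Adding beads is the customary fix for low yield, but hers already exceed what the probe requires. In a small digest, that excess may impede release enough to lose half the product or more. She should drop to 0.5 mg, calculated as 1.25 × probe ÷ rated capacity, and load more RNA if the peaks stay low. Because the effect is unconfirmed for her enzymes, triplicates at 0.25, 0.5 and 1 mg from one preparation should decide it. The lightest pellet giving close to the best recovery becomes her standard.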